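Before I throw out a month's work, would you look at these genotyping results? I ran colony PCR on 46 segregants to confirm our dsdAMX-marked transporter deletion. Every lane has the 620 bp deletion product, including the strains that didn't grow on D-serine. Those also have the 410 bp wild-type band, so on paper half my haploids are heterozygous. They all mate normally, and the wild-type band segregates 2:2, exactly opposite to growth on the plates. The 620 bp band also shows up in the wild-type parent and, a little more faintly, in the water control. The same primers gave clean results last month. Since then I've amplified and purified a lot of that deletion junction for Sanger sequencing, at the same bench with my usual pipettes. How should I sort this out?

Keep the strains. This is almost certainly carryover of the junction product you purified, since the 620 bp band appears in both water and the wild-type parent. Your genetics looks fine: the wild-type band segregates 2:2 and opposite to D-serine growth, so those two results already give you consistent genotypes. Just disregard the 620 bp band in this run.

For clean confirmation, amplify the other junction of the cassette with newly ordered primers. The contaminating fragment cannot serve as template as long as it lacks their binding sites. Include the wild-type reaction as well.

Discard the open water, buffer, dNTPs, polymerase and working primer dilutions, which is cheaper than tracking down the culprit. Replace the primer stocks too if your usual pipettes went into them. Set up at another bench with filter tips and pipettes that have never handled PCR products, and make fresh colony lysates. Wipe your bench, racks and pipette exteriors with fresh 10% bleach, then water, because ethanol does not destroy DNA.

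Test both parents and several water controls before repeating all 46. If the water is still positive, borrow a complete set of reagents and pipettes from another lab. From now on, keep one set of pipettes for setup, and store purified products away from your PCR reagents.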